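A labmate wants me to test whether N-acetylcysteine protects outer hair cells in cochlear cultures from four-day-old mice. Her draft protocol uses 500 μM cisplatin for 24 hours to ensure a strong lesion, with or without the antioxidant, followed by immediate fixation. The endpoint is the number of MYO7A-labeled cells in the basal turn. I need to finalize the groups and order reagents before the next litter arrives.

The endpoint has to change. Her dose tends to leave hair cells standing while nearly erasing their MYO7A, probably through reduced protein synthesis. An antioxidant that merely preserved staining would appear to save lives.

I'm ordering phalloidin and Hoechst so that I can call a cell present from its bundle or cuticular plate and the intact nucleus below. It won't need MYO7A to qualify. I'll record vacancies as losses, and use nuclear fragmentation or a cleaved caspase-3 antibody to flag dying cells, checking their depth to exclude supporting cells. Each group gets a density per 100 μm of basal turn and a separate MYO7A intensity measured at fixed settings.

We also need actual death to protect against. Loss climbs until roughly 250 μM and then largely disappears at 500, so I'll add 100 μM groups with and without antioxidant.

Finally, every condition gets a duplicate with a 24-hour washout. Faded staining should largely recover unaided. I'll claim short-term protection only if the antioxidant groups retain more structurally intact cells afterward.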